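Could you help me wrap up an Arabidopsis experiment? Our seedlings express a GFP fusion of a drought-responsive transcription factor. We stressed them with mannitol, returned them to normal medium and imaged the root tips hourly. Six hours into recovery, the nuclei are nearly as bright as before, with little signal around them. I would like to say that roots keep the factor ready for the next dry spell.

Concluding that roots keep the factor could mistake leftover GFP for intact protein. GFP can outlast its degraded partner, and dark cytoplasm alone cannot exclude this, since nuclear retention of the released tag is untested in your roots.

Freeze root tips at each imaging time, extract cold with protease inhibitors, and run an equally loaded anti-GFP Western blot that includes free GFP at 27 kDa. Divide the full-length signal by all GFP-specific bands combined. If that fraction stays high, brightness is a reasonable proxy. If it falls, measure abundance from the loading-normalized full-length band.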